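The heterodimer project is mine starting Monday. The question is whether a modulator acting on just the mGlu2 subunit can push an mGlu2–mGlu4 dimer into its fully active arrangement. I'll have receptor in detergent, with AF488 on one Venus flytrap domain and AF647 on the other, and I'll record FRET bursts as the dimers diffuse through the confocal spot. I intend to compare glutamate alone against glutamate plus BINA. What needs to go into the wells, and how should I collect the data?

A burst is only detectable when one molecule clearly outshines everything else in the focus. My dyes will be picomolar and my modulator micromolar, so even feeble emission from that addition matters. With solubilized mGlu2, adding BINA raises the fluorescent background at 488 nm. The basis is bench experience with no numbers attached, but I'll assume it applies to the heterodimer, since I'm putting the same compound under the same light.

So I won't reach for the standard 10 µM. My dose with AF488 is 1 µM. Whether the emitter is BINA, a contaminant or the solvent, a tenth as much of the same stock cuts it. In mGlu2 that dose gives usable histograms and still supports full reorientation with saturating agonist.

My steps will be these:

1. I'll coat the wells with 1 mg/ml BSA for at least an hour.
2. I'll dilute the dimers to 30 to 100 pM in Tris-buffered salts, pH 7.4, containing 0.005% LMNG, 0.0005% CHS and 0.005% GDN.
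3. Both wells will get 10 mM glutamate, and one will also get 1 µM BINA.
4. I'll begin with 25 µW at 488 nm and 12 µW at 635 nm.
5. I'll keep bursts with at least 40 photons, gaps between photons no longer than 0.16 ms, and a stoichiometry of 0.3 to 0.7.

What I can't take from mGlu2 is that 1 µM saturates a heterodimer. If the shift is only partial, I'll need 10 µM before calling that the limit, and that run belongs on a Cy3B or AF546 sensor excited at 535 nm, with the dose difference stated beside the histograms.

For Monday, I'm preparing two AF488 wells in 10 mM glutamate, one without BINA and one with 1 µM.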